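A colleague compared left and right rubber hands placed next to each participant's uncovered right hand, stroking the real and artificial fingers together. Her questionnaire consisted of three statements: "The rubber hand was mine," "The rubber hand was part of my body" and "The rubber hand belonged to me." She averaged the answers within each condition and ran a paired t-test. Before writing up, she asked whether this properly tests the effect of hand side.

Her analysis is appropriate. An average can conceal a side effect in this arrangement when it includes ratings of touch on both hands, which may stay high with a wrong-sided model even as ownership declines. All three of her statements measure ownership, however, so no touch rating is present to dilute the contrast. Their wording also applies equally to either model.

She should keep the average and the paired test, and report the mean right-minus-left difference, its 95% confidence interval and dz = t/√n, where n counts participants.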